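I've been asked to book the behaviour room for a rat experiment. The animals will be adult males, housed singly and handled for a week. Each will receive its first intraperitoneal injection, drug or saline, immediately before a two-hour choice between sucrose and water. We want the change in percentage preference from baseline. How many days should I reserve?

The booking depends on whether dosing disturbs what we divide by. If it does, the ratio shifts for the wrong reason. In one mass spectrometry assay, phosphorus depletes the reference ions more than the chlorine signal, probably because the converted ions still react, so normalising overestimates chlorine.

My reference is total fluid. In handled male mice, even a saline injection can increase water drinking while sucrose intake holds steady. If rats do likewise, preference will fall and I could report a loss of reward that isn't there. For rats that is only a suspicion, so I need time to check.

I'll reserve two weeks after drinking stabilises, weekends included. After four uninjected sessions, I'll give saline before a session and inspect each bottle separately. If water rises, I'll continue injections daily, since the mouse response fades with daily dosing but can persist on alternate days. I'll fix the drug day once water on injected days has returned to its earlier range.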